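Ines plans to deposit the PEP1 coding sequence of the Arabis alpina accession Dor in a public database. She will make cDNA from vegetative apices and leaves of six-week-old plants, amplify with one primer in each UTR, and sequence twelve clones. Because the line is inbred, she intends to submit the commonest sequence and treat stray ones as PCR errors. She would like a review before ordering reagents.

Ines should amplify with two forward primers in separate reactions and plan to deposit two coding sequences. Dor has tandem copies of PEP1 exon 1, several kilobases apart, which splice onto the same downstream exons. Changing the 5′ UTR primer reverses the majority clone. One primer mostly returns a form that accounts for roughly a quarter of the transcripts in apices and only a few percent in leaves. Her plan could therefore submit the minor form and throw away the main one, and extra clones from that reaction would carry the same skew.

She should proceed as follows.

1. Use the same cDNA and reverse primer in both reactions, keeping apices and leaves apart. For the added forward primer, first try a site just upstream of the start codon, which both transcripts probably contain.

2. Sequence each product directly, reading backwards from a shared exon through the first codons. Differing bases or mixed peaks show where the forms diverge, although splice variants can also mix peaks.

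3. Clone both products, since two forms are expected in Dor, and keep a separate tally for each. Twelve clones are too few to catch an uncommon form reliably. She needs 29 from a product for a 95% chance of seeing a form that makes up a tenth of it.

4. Retain rare clones, particularly any with a distinctive UTR, because these may come from the other copy.

5. Assign each form to its source. One way is to sequence the genomic locus with about 10 kb of upstream DNA and match the clones to the two first exons.

6. If she wants to state which form predominates, measure that separately in each tissue. One option is 5′ RACE from a shared exon, which requires no gene-specific forward primer.

She should then submit both sequences, each annotated with the exon 1 copy that produces it.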